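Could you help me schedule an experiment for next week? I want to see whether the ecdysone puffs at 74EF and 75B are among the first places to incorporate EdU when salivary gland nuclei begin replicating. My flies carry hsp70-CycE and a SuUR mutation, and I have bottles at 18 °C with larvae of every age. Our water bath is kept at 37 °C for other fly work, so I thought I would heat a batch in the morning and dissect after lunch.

Turn the bath down to 35 °C and heat for 30 minutes. At 37 °C, nuclei start replicating late and out of step, most likely because the transcription block lifts unevenly, so you could not tell which sites came first. Pick animals on the verge of pupation, since younger ones are still endocycling. Rest them at room temperature and dissect 70–90 minutes after removing them from the bath. Give the glands 7–10 minutes in 4 µM EdU, then fix. Timing can vary, so first sample 60–100 minutes alongside unheated siblings.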